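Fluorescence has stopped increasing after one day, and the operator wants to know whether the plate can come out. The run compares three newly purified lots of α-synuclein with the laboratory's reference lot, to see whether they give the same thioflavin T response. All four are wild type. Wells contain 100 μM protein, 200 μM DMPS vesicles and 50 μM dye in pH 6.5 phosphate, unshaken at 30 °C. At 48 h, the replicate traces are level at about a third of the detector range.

This is normal behavior, and the plate can come out after the routine checks below.

An early plateau misleads when a comparison includes slow variants such as G51D or E46K. On DMPS, they can remain dim for 200–300 h and then exceed the wild-type signal by a factor of 50 or more. Such plates need 400–600 h, a much lower gain and structural sampling. This plate contains only wild type, which levels off within about a day under these conditions. There is no slow variant to overtake the others, so the usual lot comparison is appropriate.

1. Inspect the seal and wells for evaporation or bubbles, and note the reason for any exclusion.

2. Confirm that the gain stayed fixed. Readings at a third of the range are well clear of saturation.

3. Subtract the signal of protein-free wells containing vesicles and dye, and view each trace separately.

4. Take each well's plateau as its median over the final 12 h. Subtract its starting baseline to obtain the amplitude.

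5. Find the half-time, at which the signal crosses the baseline plus half the amplitude, by interpolating between neighboring readings.

6. Calculate the mean and spread of both quantities for each lot. Compare them with the reference on the same plate, using the laboratory's established acceptance limits.

7. Accept lots that fall within those limits. For any that fail, check concentration, purity and the presence of preformed aggregates, then repeat with freshly isolated monomer. If the reference also looks unusual, check the vesicles and buffer first.

Record the outcome as agreement or disagreement in the 48 h fluorescence response. Wild-type fibrils can continue to widen and gain β-sheet at constant brightness, so the result does not describe their mature structure. That has no bearing on this lot check, and the reader can go to its next user.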